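Whatever we put into a living cell to measure it is also a treatment. Supply a light-sensitive calcium cage through a pipette, and the calcium you release by flashing can spread more slowly than in an intact cell, probably because fresh cage keeps arriving and capturing it.

Or express a slow calcium indicator strongly in the mouse dentate gyrus, hoping to catch its rare firing. The neurons become more excitable, and the animal may have seizures weeks later. One tool damps its subject and the other stirs it up, which brings me to your project.

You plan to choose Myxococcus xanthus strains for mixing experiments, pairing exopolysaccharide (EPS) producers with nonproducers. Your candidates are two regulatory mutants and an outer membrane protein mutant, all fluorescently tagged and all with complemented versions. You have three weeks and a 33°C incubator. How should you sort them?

You will probably grow them on a stain, which gives it days to act on them, just as the cage and indicator act on their hosts. Those examples can't tell you the direction, but we know that Congo red, at its customary 20–30 µg/mL, can inhibit an envelope mutant. Your membrane mutant might therefore look pale, recover on complementation, and enter your mixtures as a nonproducer while making normal EPS.

Please find out before assigning partners. Count colonies from triplicate dilutions with and without Congo red, and compare survival with the parent's. Then use separate plates of calcofluor white (50 µg/mL) and trypan blue (20 µg/mL). Accept a nonproducer only if it grows well and stains poorly on both.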